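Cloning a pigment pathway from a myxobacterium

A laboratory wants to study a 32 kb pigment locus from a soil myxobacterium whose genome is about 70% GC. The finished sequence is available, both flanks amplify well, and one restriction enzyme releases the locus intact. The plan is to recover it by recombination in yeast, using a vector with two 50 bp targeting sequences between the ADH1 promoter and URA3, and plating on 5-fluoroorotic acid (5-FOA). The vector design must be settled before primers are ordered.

The 50 bp targeting sequences are the weak point, because such short homology can yield no clones. The promoter–gene junction tolerates only about 130 bp, so longer sequences must go elsewhere. Amplify roughly 1 kb from each boundary, place these arms on either side of the entire pADH1-URA3 cassette in their genomic order and orientation, and linearize between promoter and gene. Reclosed vector expresses URA3 and kills its host on 5-FOA, whereas capture replaces the cassette with the locus. Evidence for this layout is limited, so verify colonies by PCR.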